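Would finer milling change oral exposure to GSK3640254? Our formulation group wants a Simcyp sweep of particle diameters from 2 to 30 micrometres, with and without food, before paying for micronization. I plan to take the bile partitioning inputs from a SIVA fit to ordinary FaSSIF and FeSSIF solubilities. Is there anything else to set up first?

Change the solubility inputs first, because simulated dissolution depends on solubility as well as particle size. This compound is about half as soluble in fasted medium once oleic acid is present. Coefficients from ordinary media overshoot fasted exposure and play down the gain from food while giving reasonable fed curves. You would be judging milling against a faulty fasted baseline.

Prepare bile salt, phosphatidylcholine, oleic acid and cholesterol at 3 mM, 0.75 mM, 0.53 mg/mL and 0.027 mg/mL for the fasted state (pH 6.5). Use 15 mM, 3.75 mM, 6.5 mg/mL and 0.72 mg/mL for the fed state (about pH 5). Equilibrate with excess drug at 37 °C and assay at 24 hours.

Give SIVA only those two solubilities and fit the neutral and ionized micelle:water coefficients to them simultaneously. Look at whether the fitted fasted value sits above your measurement.

This predicts fasted exposure better, although it leaves the pH dependence of fed solubility unresolved. Hold the new coefficients fixed in both prandial states, then run your diameter sweep.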